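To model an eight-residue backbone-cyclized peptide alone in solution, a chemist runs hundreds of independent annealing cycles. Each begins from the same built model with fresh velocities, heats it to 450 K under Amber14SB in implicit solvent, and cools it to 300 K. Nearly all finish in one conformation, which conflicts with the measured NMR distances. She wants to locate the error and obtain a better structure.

Most people would add cycles and then, seeing the same answer, replace the solvent. Consider how the endpoints arise.

Let basin A empty at rate a and refill at rate b during heating. After time t, its occupancy is

p(t) = p_eq + [p(0) − p_eq]exp[−(a+b)t], where p_eq = b/(a+b).

In a closed ring, interconversion can demand a concerted rotation of adjacent ψ angles, making both rates small. If (a+b)t ≪ 1, then p(t) ≈ p(0). Extra cycles merely measure the starting bias more precisely.

The rates must therefore rise. Increase only the peak temperature until the disputed angles cross repeatedly in both directions. Fewer endpoints in A would point to trapping. Then try replica exchange and, separately, Amber96 ψ parameters.

Because different protocols tend to stall in different places while sharing the native basin, mixing them dilutes their errors. Run Amber96 and Amber14SB with both replica exchange and simulated tempering, merge equal numbers of 300 K frames, and select the largest cluster's centroid. The mixture's weights are not equilibrium probabilities. Applying this diagnosis to annealing is an inference, which her angle traces can check.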